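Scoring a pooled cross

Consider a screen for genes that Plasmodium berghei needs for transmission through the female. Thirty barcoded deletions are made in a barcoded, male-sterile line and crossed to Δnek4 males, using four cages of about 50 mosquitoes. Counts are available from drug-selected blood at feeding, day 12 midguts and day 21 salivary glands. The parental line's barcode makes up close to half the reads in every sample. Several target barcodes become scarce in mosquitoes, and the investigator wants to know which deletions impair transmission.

Compare each target's frequency in the mosquito with its frequency in the blood that those same mosquitoes drank. This pairing separates poor transmission from low starting abundance.

The comparison can mislead when the mutation that makes the line male-sterile also acts after fertilization. The sign is a background share, calculated as background reads divided by background plus target reads, that sits at 50% in blood but sinks or scatters in mosquitoes. That behavior is expected of Δmap2 and is why Δhap2 is preferred. Here the share stays near half in every cage through to the glands. The line is behaving as inheritance predicts, and ordinary scoring can proceed.

1. Divide each target's reads by the sum of target reads in its sample.
2. Flag mutants below about 1% in the blood. With only around 20 oocysts per mosquito, rare mutants can disappear by chance.
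3. For each cage, calculate log2(midgut frequency / blood frequency) and log2(gland frequency / blood frequency). A score of −1 means that relative abundance has halved.
4. Summarize the mean and spread across the four cages, and select targets that decline consistently.
5. Verify that knockouts with established transmission defects are among those depleted.
6. Grow the same pool in wild-type parasites to reveal interactions with the background during blood growth.
7. Confirm the selected genes with clonal knockouts.

Read the two mosquito stages separately. Midgut counts measure DNA, so a mutant that copies its genome but never forms sporozoites can look healthy until the gland sample. Remember also that the male contributes an intact copy of every target gene, which can rescue functions needed in the zygote or later. An unchanged barcode therefore leaves a gene's importance open, while reproducible depletion in this experiment can be read as a candidate transmission defect.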